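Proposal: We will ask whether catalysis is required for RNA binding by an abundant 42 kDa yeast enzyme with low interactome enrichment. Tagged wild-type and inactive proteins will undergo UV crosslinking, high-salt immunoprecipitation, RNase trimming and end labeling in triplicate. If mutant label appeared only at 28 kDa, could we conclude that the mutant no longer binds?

Review: This inference disqualifies a signal on one fixed attribute. Such rules systematically lose real cases that depart from the norm, just as discarding rarely seen sequences as errors erases true differences between lightly sequenced bacteria. Here the reject could be a minor form of the enzyme itself, making retained binding look abolished.

Please probe the same membrane for the tag, with long exposures and untagged and no-UV controls. Match bands at every size, and score each against its own unsaturated tag signal. A match at 28 kDa, even one visible without UV, could be a fragment produced after lysis. Test lysate incubation, protease inhibitors or the opposite tag position before proposing a cellular subpopulation. Finally, describe the 42 kDa band as "unlabeled", because inefficient labeling can conceal binding.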